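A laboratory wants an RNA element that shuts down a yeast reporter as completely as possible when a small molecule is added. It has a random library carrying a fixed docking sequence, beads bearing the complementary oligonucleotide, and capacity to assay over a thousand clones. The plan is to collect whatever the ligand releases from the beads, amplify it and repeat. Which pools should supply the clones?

A sequence's recovery in each round is roughly P(docking) × P(release once docked). The second factor rewards switching, which makes Capture-SELEX efficient. The first punishes any aptamer that folds the docking sequence into itself. Docking one tenth as well as a competitor costs a thousandfold over three rounds, even for the strongest regulator.

Recovery on ligand-coupled resin has no docking term, so give half the library about ten separate column rounds, alongside about seven capture rounds. This requires a linkage that leaves the ligand's binding groups exposed.

Column recovery has no switching term either, so expect mostly inactive clones and judge these pools by their outliers. Assay about 100 clones each from capture rounds five and seven and column rounds six, eight and ten. Normalise to a constitutive fluorophore and divide expression without ligand by expression with it. Once capture hits repeat, devote everything left to late column pools. A 95% chance of meeting a hit of frequency f takes about 3/f clones.

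How often columns win is unknown. Retransform outliers and test their docking to see whether capture could have found them.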